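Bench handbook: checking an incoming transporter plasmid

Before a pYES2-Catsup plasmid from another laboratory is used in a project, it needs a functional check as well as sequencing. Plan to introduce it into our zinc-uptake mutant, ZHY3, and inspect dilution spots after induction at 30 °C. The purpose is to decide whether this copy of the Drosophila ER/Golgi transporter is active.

1. Do not reject the plasmid for poor growth. Active Catsup overloads the cytosol with zinc, even in this mutant.
2. Spot it beside empty vector on induction agar alone, with 20 µM TPEN, and with 3 mM ZnCl₂. Chelation by TPEN eases the overload, and zinc deepens it.
3. Require the Catsup spots themselves to improve on TPEN, because harming the control also closes the gap.
4. Accept the plasmid when TPEN rescues and zinc selectively worsens growth, since that pairing is consistent with zinc delivery into the cytosol.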